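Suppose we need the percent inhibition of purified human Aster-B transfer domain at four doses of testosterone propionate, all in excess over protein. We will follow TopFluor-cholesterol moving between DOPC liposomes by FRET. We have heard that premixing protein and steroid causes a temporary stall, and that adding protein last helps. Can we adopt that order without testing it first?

This protein, steroid, cargo and membrane combination is known to lag after premixing, so yes, switch directly.

1. Incubate steroid with liposomes for two minutes, then add Aster-B. This nearly removes the dose-dependent lag, which makes initial slopes exaggerate sustained inhibition.
2. Record at least ten minutes and inspect everything, because early points cannot reveal later acceleration.
3. For lag-free traces, calculate 1 − v(steroid)/v(vehicle) from initial slopes, first subtracting matching protein-free slopes to remove background.
4. Accept partial inhibition, because even a large steroid excess leaves some transfer in either order.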